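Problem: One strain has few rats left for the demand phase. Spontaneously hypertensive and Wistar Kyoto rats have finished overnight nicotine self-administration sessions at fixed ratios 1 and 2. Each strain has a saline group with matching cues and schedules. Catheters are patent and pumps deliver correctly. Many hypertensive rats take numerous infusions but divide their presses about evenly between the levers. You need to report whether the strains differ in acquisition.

Possible cause: Indiscriminate pressing pays well at low ratios. These rats may favor the active lever once nicotine costs more, so cutting them now can overstate the strain gap.

Remedy:

1. Define substantial intake from each strain's saline group, because overnight sessions can produce many drug-free infusions. Use the upper 95% confidence limit, mean + t × SD/√n (n controls, n − 1 degrees of freedom), over matching rolling three-session windows.
2. Send all rats exceeding it into ratio escalation, including those lacking a 2:1 active-to-inactive preference.
3. Choose a scoring window beforehand. Count rats that reach 2:1 within it as late acquirers and keep their demand data. Skip the intake test here, as higher prices reduce consumption.
4. Score low takers and persistent nondiscriminators as non-acquirers.
5. Give proportions after each training ratio and after adding late acquirers.

Verification: Support for this remedy is thin. Run saline rats through both criteria to gauge false positives. A shrinking gap may mean delayed discrimination, but does not prove the strains equivalent.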